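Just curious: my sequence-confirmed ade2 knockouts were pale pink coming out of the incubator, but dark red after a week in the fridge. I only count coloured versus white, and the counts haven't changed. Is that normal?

Yes, that's normal. Cells lacking Ade2 accumulate an intermediate of adenine synthesis, which is converted into a red pigment in the vacuole. Colonies start pale because adenine in the medium keeps the pathway turned down. Colour develops as that runs out, and continues to deepen with time and exposure to air, even in the cold.

Your counts are unchanged and the knockouts are confirmed, so carry on as you are. Many people deliberately refrigerate plates for a day or two to make scoring easier.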